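Seeing neurons survive in an Rx-cre knockout retina, a hasty reader might decide that they can manage without the deleted gene. Yet this driver can act patchily outside the nasal retina, and survivors may never have lost the gene. Staining them for its protein settles the matter.

A similar mistake is to call nonfluorescent fibroblasts inactive in a newly injured heart carrying an activation reporter. Many already contain the activation protein, with the reporter probably running behind. Each tool is credited with covering a population that it covers only in part.

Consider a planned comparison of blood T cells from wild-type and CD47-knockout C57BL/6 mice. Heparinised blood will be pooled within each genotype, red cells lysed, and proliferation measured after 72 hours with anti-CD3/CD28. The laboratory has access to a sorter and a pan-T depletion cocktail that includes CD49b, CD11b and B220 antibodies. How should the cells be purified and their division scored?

One option relies on a few markers to capture whole lineages. Where coverage changes with developmental stage, the youngest cells may be misclassified and their behaviour assigned to others. Immature NK cells correspond to the fibroblasts that have yet to glow. They could take the place of T cells at seeding and then multiply, pushing a bulk result either way and suggesting a T-cell difference that does not exist.

In spleen, NK cells lacking CD49b, CD11b and B220 do survive this depletion. CD47 knockouts carry more, and theirs divide more during stimulation. Blood may differ, so pilot the cocktail on both genotypes. Stain for viability, CD3, CD4, CD8 and NK1.1, and compare the CD3−CD4−CD8−NK1.1+ share of live singlets. If it differs, sort CD4+ and CD8+ cells from both groups and recheck purity. Plate equal T-cell numbers, restain at harvest, and score dye dilution within NK1.1-negative CD4+ and CD8+ cells.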